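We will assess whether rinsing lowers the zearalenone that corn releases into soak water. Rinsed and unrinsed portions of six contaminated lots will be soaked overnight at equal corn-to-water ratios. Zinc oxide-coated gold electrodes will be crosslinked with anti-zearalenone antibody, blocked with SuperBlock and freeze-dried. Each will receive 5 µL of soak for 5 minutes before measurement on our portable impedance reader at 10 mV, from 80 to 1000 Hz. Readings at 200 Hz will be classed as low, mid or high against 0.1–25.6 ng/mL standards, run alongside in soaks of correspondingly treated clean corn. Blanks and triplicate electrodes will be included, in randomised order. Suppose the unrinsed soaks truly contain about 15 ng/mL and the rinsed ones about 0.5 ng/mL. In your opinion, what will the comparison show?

A wrong result with satisfactory controls would have to arise from something that affects the samples differently from their standards. One candidate is the portable reader, which might systematically overstate or understate impedance. However, samples and standards pass through the same electronics at the same frequency, so a fixed offset or gain error cancels in calibration. Compression severe enough to hide the difference would visibly flatten the standards, and randomisation prevents drift from favouring either treatment.

The less visible candidate is the soak itself. Rinsing removes salts and soluble organic material, which can alter impedance independently of toxin. Standards made in correspondingly rinsed and unrinsed clean corn account for most of this. They cannot fully reproduce mould-damaged kernels, which may leak more electrolyte. Yet 15 and 0.5 ng/mL differ thirtyfold, spanning about five of the eight doublings in the calibration range. To erase that separation, the residual mismatch would have to offset roughly 60% of a log-linear response range across the lots. Shifting a borderline sample by one class is plausible, but cancelling the overall contrast is unlikely. Spiking a few actual soaks would check recovery.

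The comparison should therefore show clearly less zearalenone in the rinsed soaks. Unrinsed portions should read high and rinsed portions low, assuming class boundaries spread reasonably across the logarithmic range. This supports the conclusion that rinsing lowers release into soak water, although the classes will not establish an exact fold reduction or how much toxin remains in the kernels.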